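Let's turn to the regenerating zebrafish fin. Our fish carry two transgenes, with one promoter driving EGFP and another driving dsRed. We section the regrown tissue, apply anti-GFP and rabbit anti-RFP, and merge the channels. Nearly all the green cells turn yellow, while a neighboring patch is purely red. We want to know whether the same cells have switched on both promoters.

Before you say yes, imagine that our anti-RFP also grabs EGFP, as some rabbit antibodies do. EGFP cells turn yellow, and dsRed cells stay red. You get this very picture with no co-expression at all!

The evidence for that behavior is slim and comes from cultured cells, so we check in fins. Take siblings carrying only EGFP, and give them the same antibodies and exposures. If their green cells turn yellow, our merge proves nothing. We then validate another stain, or skip anti-RFP and look for dsRed's own glow.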